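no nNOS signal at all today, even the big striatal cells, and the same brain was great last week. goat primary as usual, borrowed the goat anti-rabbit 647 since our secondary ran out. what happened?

It's the secondary. Goat anti-rabbit is made in goat but recognizes rabbit IgG, so it had nothing to bind on your goat primary. You need an anti-goat, ideally donkey anti-goat 647. The brain and primary are very likely fine, and you can probably rescue today's sections because the primary should still be bound.

1. If they're mounted, soak the coverslips off in PBS and let them slide away without prying. Wash the sections three times for 10 minutes.
2. Block for 30 to 60 minutes in 5% normal donkey serum with your usual Triton, or use IgG-free BSA. Avoid goat serum and milk, since anti-goat binds goat IgG and often cross-reacts with bovine IgG.
3. Add donkey anti-goat at about 1:500, or your usual dilution, for two hours at room temperature in the dark. Another fluorophore is fine if that channel is free.
4. Wash three times, mount, and check the big striatal cells first, using last week's settings if the dye is the same.

Try one section before doing the batch. If it's faint, repeat the primary overnight at 4°C and then the secondary. Sections that dried out or are set in hard mountant are usually less trouble to replace.

Start with fresh sections if this run also included a rabbit primary, any other goat secondary, or a goat serum block. The first two leave goat IgG on another target, which the new secondary would label as though it were nNOS, and the serum raises background. Use donkey secondaries throughout for the repeat.

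If you have to wait for an order, the sections will keep for several days in PBS at 4°C, with 0.02% azide for longer. When asking around, look for "anti-goat" on the label. Donkey anti-sheep often cross-reacts well enough in a pinch, provided it wasn't adsorbed against goat.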